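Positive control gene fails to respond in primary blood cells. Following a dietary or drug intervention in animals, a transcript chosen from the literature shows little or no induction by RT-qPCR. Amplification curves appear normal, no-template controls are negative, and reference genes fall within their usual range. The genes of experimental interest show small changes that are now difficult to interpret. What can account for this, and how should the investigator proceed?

Most often, the published response does not carry over to the cells, species or sampling time used, or the intervention did not deliver the expected exposure. Normal curves and stable references make a general PCR failure unlikely. Start by checking the intervention independently, using drug levels, a physiological marker such as ketones after fasting, or an established target in a responsive tissue such as liver.

The main possibilities, in rough order of likelihood, are these:

- The control is unsuitable or the timing is wrong. Genes strongly induced in liver or cultured cells may barely move in blood, or peak only briefly. Check the original conditions, then try two or three other pathway targets and, if needed, a short time course. In mouse PBMCs after a 24-hour fast, PPARα targets such as Cpt1a may not rise as they do in humans, so look for a fall in the insulin-responsive genes Srebf1, Insig1 and Scd1 instead. This varies between labs, so check it in fed and verifiably fasted mice.
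- The intervention fell short. This becomes the leading explanation if the independent marker is also flat. Review dose, formulation, food intake and weights, and use clean cages for fasting.
- Handling obscured the response. Live cells keep changing their transcripts during isolation. Process small batches with groups interleaved, or collect blood directly into an RNA stabiliser.
- Cell composition changed. Loss of the responsive population can mask induction within it. Check differential counts or lineage markers, and sort cells if these have shifted.
- The target assay is misleading. No-template controls do not exclude genomic DNA or a wrong product. Check no-RT controls, product size and efficiency (about 90 to 110%), and test a known induced sample. Use more input if Cts exceed roughly 32.

Use stored plasma, tissue and cDNA before committing more animals. If exposure is confirmed and other pathway genes respond in blood, replace the control, report the change and analyse the experimental genes with confidence intervals. If only the tissue responds, blood may be a poor readout under these conditions, so use that tissue instead. Until exposure is confirmed, treat the small changes as inconclusive.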